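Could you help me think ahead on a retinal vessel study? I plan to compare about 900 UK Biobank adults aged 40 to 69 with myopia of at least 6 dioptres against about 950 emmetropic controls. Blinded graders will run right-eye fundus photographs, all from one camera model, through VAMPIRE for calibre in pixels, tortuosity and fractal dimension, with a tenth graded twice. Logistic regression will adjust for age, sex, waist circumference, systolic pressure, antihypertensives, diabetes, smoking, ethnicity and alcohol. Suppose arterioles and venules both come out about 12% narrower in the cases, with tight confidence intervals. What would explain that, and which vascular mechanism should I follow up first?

A calibre in pixels depends on both the vessel's width and the eye's magnification. High myopia is mostly axial, and a longer eye projects a given retinal feature onto fewer pixels, even with one camera model. Image scale varies approximately inversely with axial length minus 1.8 mm. Taking rough lengths of 23.5 mm for controls and 26.5 mm for cases gives 21.7/24.7, or about 0.88. Unchanged vessels would therefore look about 12% narrower, with the exact figure depending on the camera's optics. Neither repeat grading nor the listed covariates would remove this bias.

True narrowing from retinal stretching or reduced metabolic demand is possible, but magnification leaves little for it to explain. Equal shrinkage of arterioles and venules also fits a change of scale.

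The likeliest explanation is optical, so no vascular mechanism merits follow-up yet. Calibres should first be corrected for magnification. UK Biobank's standard eye assessment lacks axial length, so this means estimating it from refraction and keratometry, ideally with validation in a sample with biometry. The arteriole-to-venule ratio, which cancels scale, should be unchanged. Tortuosity is less sensitive to scale, although fractal dimension can shift with the retinal area captured. Only narrowing that survives correction would justify studying perfusion.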